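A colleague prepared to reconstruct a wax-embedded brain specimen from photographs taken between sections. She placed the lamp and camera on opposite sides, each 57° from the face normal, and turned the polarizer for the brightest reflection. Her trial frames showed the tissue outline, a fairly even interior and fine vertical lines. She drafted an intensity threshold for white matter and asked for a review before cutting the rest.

The lamp should be moved before any more tissue is cut. This arrangement sits exactly at Brewster's angle, which isolates the surface but leaves tissue contrast weak beneath the knife lines. The even interior probably reflects the wax finish more than the anatomy, and filtering cannot be relied on to recover contrast that was barely recorded.

She should retain the camera position and the polarizer's s-polarized setting, raise the lamp by a few degrees, and angle it down onto a face containing gray and white matter. From several such offsets, she should select the one that best separates them with negligible signal from underneath. Some lines should be tolerated, because going far enough to erase them lets deeper tissue back into the picture.

Her draft threshold must then be redone from anatomical landmarks, as the brighter tissue may now be the darker one.

No standard offset exists, and the improvement has not been quantified. A matching stained section will show whether the boundary she sees belongs to the cut surface.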